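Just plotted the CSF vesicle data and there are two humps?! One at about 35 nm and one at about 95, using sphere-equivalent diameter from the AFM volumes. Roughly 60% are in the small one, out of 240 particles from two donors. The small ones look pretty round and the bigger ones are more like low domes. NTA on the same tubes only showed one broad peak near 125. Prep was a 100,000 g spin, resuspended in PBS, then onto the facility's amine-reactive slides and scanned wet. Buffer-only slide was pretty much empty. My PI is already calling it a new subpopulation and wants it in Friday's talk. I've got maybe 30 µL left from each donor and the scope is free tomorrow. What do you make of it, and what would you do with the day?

Rule out the slides first. Some amine-reactive surfaces flatten large vesicles and may rupture them into small, round fragments, which volume correction can't undo. Co-pelleted lipoproteins or protein aggregates also fit. NTA generally misses 35 nm biological particles, and binding bias means 60% isn't their abundance in solution.

Tomorrow, I would do this:

- Ask what the coating is. Partly hydrophobic NHS surfaces are most suspect.
- Replot by donor, and plot height/width against equivalent diameter. A downward slope suggests larger particles flatten more.
- Coat mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde (30 minutes each, PBS rinses). Image 5 µL per donor on each surface. Fewer small particles and taller large ones on mica implicate the slides.
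- If both humps persist, add 0.1% Triton X-100 and rescan, after a buffer-only control wash. Survival suggests protein, while loss fits vesicles or lipoproteins.
- Treat another 5 µL with proteinase K before deposition, removing it or keeping a matched control, since digestion can alter binding.
- Save the rest for EM sizing and ApoE and CD9 immunogold.

On Friday, say "two apparent size classes, origin under investigation."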